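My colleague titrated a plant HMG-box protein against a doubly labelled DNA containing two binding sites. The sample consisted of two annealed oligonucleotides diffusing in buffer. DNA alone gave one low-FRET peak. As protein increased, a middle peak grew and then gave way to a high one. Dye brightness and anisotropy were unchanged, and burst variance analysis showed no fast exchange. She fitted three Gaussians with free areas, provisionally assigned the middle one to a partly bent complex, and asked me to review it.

Her analysis is appropriate. A middle peak needs treating as fixed-area background when it appears only with protein and an origami carrier together and persists across forces, sequences and proteins. Her DNA is just two annealed strands, so there is no carrier to produce that signal. The peak also rises and falls with concentration, as an intermediate should, and she has checked the dyes and exchange. She should keep all three areas free, divide each by their sum, and plot those occupancies against protein concentration with their uncertainties.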